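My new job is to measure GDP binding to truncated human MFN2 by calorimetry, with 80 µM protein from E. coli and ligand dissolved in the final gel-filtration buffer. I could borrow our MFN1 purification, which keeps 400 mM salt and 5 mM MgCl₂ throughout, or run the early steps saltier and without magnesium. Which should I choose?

Heat from mismatched buffers is the usual fear, but protein and ligand will share one.

However, my ligand is also something the expression host makes. If a system has dosed itself, a further dose reveals only the response that remains. Immunologists meet this when dendritic cells stimulate a self-reactive T cell receptor before being fed its target protein, probably by displaying their own copy. Feeding adds little, and a real receptor gets rejected.

Here the earlier dose is bacterial nucleotide. Filled sites would give little binding heat, so I'd underestimate stoichiometry and perhaps blame misfolding.

The second route is the one I need. Unlike MFN1, MFN2 leaves the ordinary buffers holding host nucleotide and mostly dimeric. I'll omit magnesium, keep 1 M NaCl through lysis and Ni-NTA, and dialyze overnight against 800 mM NaCl. Gel filtration will introduce 150 mM KCl and 5 mM MgCl₂, without DTT. Even stripped protein can fit below one site per molecule, so I'll judge emptiness by HPLC of a denatured sample.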